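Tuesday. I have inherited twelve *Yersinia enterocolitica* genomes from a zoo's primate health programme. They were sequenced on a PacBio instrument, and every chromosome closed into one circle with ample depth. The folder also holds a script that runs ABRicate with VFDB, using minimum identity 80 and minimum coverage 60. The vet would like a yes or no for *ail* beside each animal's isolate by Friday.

I am tempted to trust a blank because the chromosomes are complete. But better reads cannot bring a gene closer to the database's copy. This script could overlook *ail* in every carrier here while still listing other virulence genes. A divergent reference from another species is the suspected reason, although that has not been tested directly, so I will look up where ours came from.

What would make me believe a "no"? A *Y. pseudotuberculosis* control would not, because its *ail* can be found while this species' version is missed. I need an established *Y. enterocolitica* carrier, run through the unchanged script. If that comes back blank, my other blanks mean nothing.

I will also annotate all twelve with Bakta and align the candidates against same-species Ail to weed out OmpX. Known positives and negatives will set my cutoffs. Any isolate with *ystA* but no *ail* gets a second look.

The vet will get confirmed calls, with settings, database version and controls. Anything unvalidated on Friday goes out as "undetermined".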